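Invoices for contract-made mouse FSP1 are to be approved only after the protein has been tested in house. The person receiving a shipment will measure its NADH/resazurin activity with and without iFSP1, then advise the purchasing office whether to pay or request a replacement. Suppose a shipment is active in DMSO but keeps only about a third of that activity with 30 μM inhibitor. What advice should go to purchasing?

Such readings arise because iFSP1, although called human-specific, also inhibits purified mouse FSP1 in this assay (IC50 roughly 13 μM, versus 0.3 μM for human).

1. Titrate iFSP1 against verified mouse and human enzyme, because one high dose suppresses both.
2. Titrate the shipment alongside at the mouse reference's concentration, so the curves are comparable.
3. Divide initial rates by their DMSO controls and fit against log dose across three independent runs, to see the normal scatter.
4. Approve payment when the shipment follows the mouse curve, since this much inhibition is expected.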